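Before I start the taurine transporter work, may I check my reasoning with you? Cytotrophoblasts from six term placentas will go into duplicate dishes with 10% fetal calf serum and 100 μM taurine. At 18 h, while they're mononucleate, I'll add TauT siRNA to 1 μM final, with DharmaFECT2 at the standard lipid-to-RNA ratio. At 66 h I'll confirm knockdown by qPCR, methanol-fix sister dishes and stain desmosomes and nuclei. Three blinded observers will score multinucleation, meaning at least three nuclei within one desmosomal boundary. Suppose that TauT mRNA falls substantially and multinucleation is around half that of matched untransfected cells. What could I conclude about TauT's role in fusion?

The qPCR would show that the message fell, and blinded scoring across six placentas should give a believable difference in multinucleation. The question is what caused that difference, since your treated cells also receive RNA and lipid that the untransfected cells never see.

How much, though? Lipid transfections usually use roughly 10–100 nM siRNA, so 1 μM is ten times the upper end. Keeping the standard ratio means that the DharmaFECT2 rises by the same factor. I would expect that much cationic lipid to damage membranes and kill or detach many primary cytotrophoblasts. That much siRNA also favours off-target silencing and competition with the cells' own microRNAs.

Would this push in the direction of your result? Yes, because cytotrophoblasts must be healthy and touching to fuse, and you would be injuring and thinning them just as they begin to aggregate. That could easily halve multinucleation whatever the siRNA sequence. A fall in TauT mRNA doesn't separate the explanations, since real knockdown and toxicity can occur together, and all six placentas would share the same artefact.

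I would titrate the siRNA over about 10–100 nM, reducing the lipid accordingly, and take the lowest dose that works. Compare two independent TauT sequences with a non-targeting siRNA at the same dose, alongside lipid-only and untransfected dishes. Check viability and nuclei per field, and confirm that taurine uptake falls. If both TauT sequences then reduce multinucleation in healthy cultures of similar density, you would have good evidence that TauT contributes.

As designed, you could conclude only that this transfection treatment reduces multinucleation. You could not tell whether TauT has any role in fusion.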